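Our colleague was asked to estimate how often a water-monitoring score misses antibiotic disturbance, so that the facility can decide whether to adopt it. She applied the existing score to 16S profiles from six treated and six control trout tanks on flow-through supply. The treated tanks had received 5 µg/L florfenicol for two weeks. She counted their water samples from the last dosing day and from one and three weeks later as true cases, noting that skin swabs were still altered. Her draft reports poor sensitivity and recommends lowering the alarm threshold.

Counting every sample after dosing as a true case assumes that water stays disturbed as long as the fish do, which it may not. Water can look like controls within a week of washout, plausibly because exchange removes both drug and suspended bacteria. Up to two thirds of her cases may contain nothing to detect, and lowering the threshold to catch them would probably add false alarms.

She should rebuild the reference labels without looking at the score. For each date, she should calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA against that day's controls, permuting tanks. She should also compare treated-to-control distances with those among controls, and read R² against its chance average of 1/(n−1), here 0.09.

Only dates with clear excess divergence count towards sensitivity. Control-like dates become "no detectable disturbance", with exposure recorded separately, and ambiguous dates are reported apart. Evidence on how fast the signal fades is limited, so her own distances must settle it. The report should add that control-like water does not establish that the trout have recovered.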